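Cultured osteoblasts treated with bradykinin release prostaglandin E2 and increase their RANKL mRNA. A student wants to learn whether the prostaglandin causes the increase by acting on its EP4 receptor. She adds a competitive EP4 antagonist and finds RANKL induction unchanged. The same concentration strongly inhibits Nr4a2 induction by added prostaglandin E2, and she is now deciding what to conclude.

Each gene downstream of a receptor has its own saturation curve. As a simple model, write fractional induction as f = L/(L + E), where L is ligand concentration and E is that gene's half-maximal dose.

A competitive antagonist at concentration B, with dissociation constant K, replaces L with L/(1 + B/K). Therefore f = L/[L + E(1 + B/K)].

Suppose effective ligand falls twentyfold. A gene with E = L drops from 1/2 to 1/21, about tenfold. A gene with E = L/1000 remains about 98% induced. Inhibition of Nr4a2 thus guarantees nothing about RANKL.

Requiring f ≤ 0.1 and rearranging gives B ≥ K(9L/E − 1). The necessary dose depends on the E of the gene being judged.

The student should therefore titrate prostaglandin against RANKL to obtain E, choose a fully inducing L covering plausible endogenous exposure, and calculate a starting B. Because the model is approximate, she must confirm that a nontoxic dose returns prostaglandin-induced RANKL to near baseline. Only then does an unchanged bradykinin response support EP4 independence in these cultures.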